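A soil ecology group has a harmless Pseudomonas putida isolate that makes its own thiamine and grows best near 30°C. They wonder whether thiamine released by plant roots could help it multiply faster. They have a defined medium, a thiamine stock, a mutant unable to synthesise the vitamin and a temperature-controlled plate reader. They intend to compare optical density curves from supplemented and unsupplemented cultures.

An optical density curve arises from repeated doubling. After a lag, OD = starting OD × 2^((t − lag)/d), where d is the doubling time. Taking logarithms gives a straight line of slope ln2/d.

Supplying a vitamin shortens d only if the cell's own production is holding growth back. Both production and demand can change with temperature, so the ratio R = d(without)/d(with) belongs to one temperature. Finding R = 1 at the optimum does not establish it elsewhere. In Staphylococcus aureus, for example, biotin can do nothing detectable at the optimum yet trim about a third from d several degrees below it. Findings are mixed even there, and the best conditions may differ for this organism and vitamin. The group must check directly, as follows.

1. Since R may depend on temperature, choose temperatures first. Pilot both conditions below, at and above the optimum, perhaps at 20°C, 30°C and 35°C. This matters most, because careful technique cannot reveal a benefit at a temperature where none exists.
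2. Since d(without) assumes no outside supply, use thiamine-free ingredients and clean vessels. Streptavidin removes biotin and would not help here.
3. Since cells carry vitamin with them, wash and dilute heavily. OD600 0.0001 is a starting point to test.
4. Compare no thiamine with a concentration that fully restores the mutant's growth. The mutant should fail to grow without it. Shake the plate and read every 15 minutes.
5. Rearrange the first equation to get run time = lag + d × log2(target OD/starting OD), using the slower culture's d. A thousandfold rise takes about ten doublings.
6. Fit ln(blank-corrected OD) over each exponential phase, calculate d = ln2/slope, and report R with its temperature and medium.

If the mutant control works and R stays near 1, try another temperature before starving the inoculum or concluding that thiamine offers no benefit.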